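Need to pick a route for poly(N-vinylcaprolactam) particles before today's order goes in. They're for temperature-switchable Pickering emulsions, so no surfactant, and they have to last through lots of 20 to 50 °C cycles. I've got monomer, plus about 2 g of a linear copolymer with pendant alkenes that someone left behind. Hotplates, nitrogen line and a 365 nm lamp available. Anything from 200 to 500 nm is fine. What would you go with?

I'd use the monomer in a surfactant-free precipitation polymerisation. Order N,N'-methylenebisacrylamide (BIS) and the cationic initiator V-50, since persulfate acidifies the mixture and promotes monomer hydrolysis.

Start with 1 g monomer and 25 to 30 mg BIS in 100 mL water. Purge with nitrogen for 30 minutes, heat to 70 °C, add 20 mg V-50 and stir for six hours. BIS reacts faster than the monomer, so feed half over the first 30 minutes for more even crosslinking. If the particles are too big, lower the monomer concentration.

Photocrosslinking the copolymer with a dithiol above its cloud point suits adding functional groups, but 2 g of uncharacterised material makes it a backup.

Add dialysis tubing to the order and dialyse for a week, because free chains compete at the droplet surface.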